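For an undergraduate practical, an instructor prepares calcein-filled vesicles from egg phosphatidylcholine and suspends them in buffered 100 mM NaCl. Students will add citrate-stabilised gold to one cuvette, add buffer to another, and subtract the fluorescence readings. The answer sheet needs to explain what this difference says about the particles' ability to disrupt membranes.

Calling the difference "damage by gold alone" assumes the medium plays no part. Suppose dye escapes only when gold and salt coincide. Extra fluorescence then equals k × g × s, where g and s are one when each is present and otherwise zero. Both cuvettes have s = 1, making this indistinguishable from gold acting unaided.

Therefore set s = 0: run another pair in equally osmolar sucrose, changing nothing else. Release confined to saline indicates salt dependence. Gold can bend DOPC or POPC bilayers in low salt with negligible leakage, but egg lipid needs its own test.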